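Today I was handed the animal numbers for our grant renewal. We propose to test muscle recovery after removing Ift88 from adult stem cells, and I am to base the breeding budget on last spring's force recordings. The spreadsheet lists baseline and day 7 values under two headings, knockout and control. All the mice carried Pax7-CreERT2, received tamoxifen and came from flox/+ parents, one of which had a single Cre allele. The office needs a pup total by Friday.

Before calculating anything, I need the genotype of every mouse labeled control. With these parents, about two thirds could be flox/+. After tamoxifen, their stem cells have only one Ift88 copy, which can mean fewer cilia and poorer regeneration. Leaving them in would build my budget on a diluted effect.

I will normalize force to each baseline, then recompute the difference and SD using only +/+ and flox/flox mice. Those go into n ≈ 16(SD/difference)², for 80% power at 5% significance. Each genotype I need is one pup in eight, so I will request about 8n.

How much could this matter? Suppose the SD were 12 percentage points and the true gap 18. I would need about eight per group, or 64 pups. If heterozygotes sat halfway, pooling would cut the gap to 12, implying 16 per group and 128 pups.

Halfway is only a guess, since the evidence is slim, so I will plot our heterozygotes on their own. Either way, the proposal will specify tamoxifen-treated, Cre-positive +/+ controls.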